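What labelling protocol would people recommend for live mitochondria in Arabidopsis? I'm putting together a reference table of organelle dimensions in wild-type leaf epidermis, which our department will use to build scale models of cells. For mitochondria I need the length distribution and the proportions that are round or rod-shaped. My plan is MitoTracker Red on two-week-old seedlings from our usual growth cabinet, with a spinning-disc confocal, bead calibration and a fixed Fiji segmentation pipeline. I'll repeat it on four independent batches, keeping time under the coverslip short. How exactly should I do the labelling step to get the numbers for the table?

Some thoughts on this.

What could change these numbers before I measure them? Plant mitochondria are roughly half a micron wide and one or two long. They can fuse or divide within minutes. So I care about the whole time spent in dye.

Is the optics the weak point? Blur of about a quarter micron will fatten them, but clear rods should remain distinct. Streaming at a few microns per second adds little in a 30 millisecond exposure, provided I measure single frames. What about solvent? Diluting a 1 mM stock to 200 nM leaves 0.02 percent DMSO, which I can dismiss.

Does the leaf get enough oxygen while staining? It respires something like half to one micromole per square metre per second. Air-saturated water holds about 0.25 mM oxygen. Diffusion through a still millimetre supplies at most about half a micromole in the same units. So a seedling several millimetres down in a dark tube can fall short. Its internal air holds only minutes to tens of minutes of supply, and vacuum infiltration removes that reserve. Low oxygen can make plant mitochondria elongate and enlarge. Brief coverslip time would not undo this, and all four batches would share the bias. I think that risk is real, though I cannot predict its size.

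I would therefore stain with the leaf exposed to air. Dilute MitoTracker Red CMXRos freshly to about 200 nM in half-strength MS at pH 5.7. Rest an attached leaf on a shallow drop, with the imaging side touching the dye and the other side dry. Leave it for 20 to 30 minutes in a covered, humid dish at growth temperature. Do not submerge or infiltrate it. Rinse on fresh drops, mount and image at once.

Before filling in the table, I would compare this once against freshly mounted, unstained seedlings expressing mitochondrial GFP. If lengths and shape proportions agree, use the stained wild-type numbers.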